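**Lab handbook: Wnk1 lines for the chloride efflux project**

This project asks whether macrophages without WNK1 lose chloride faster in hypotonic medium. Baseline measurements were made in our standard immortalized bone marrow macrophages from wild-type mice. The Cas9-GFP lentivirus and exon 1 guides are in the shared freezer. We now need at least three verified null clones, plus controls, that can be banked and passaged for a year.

1. Start from ASC-deficient immortalized macrophages, or a line lacking NLRP3 or caspase-1. This choice matters most. WNK1 loss promotes inflammasome activation, so our standard line will probably yield only wild types and heterozygotes.
2. Check that LPS plus nigericin releases no IL-1β, because the pathway must be inactive before editing.
3. Transduce, sort for GFP, and plate single cells, so that each line descends from one transduced founder.
4. Genotype 36 clones. At around 20% nulls, this leaves spares. Record the actual yield, because the estimate is thinly supported.
5. Verify protein loss with a gradient gel and overnight cold transfer, since WNK1 is large. Reject heterozygotes, which retain function.
6. Bank unedited sister clones and repeat the baselines in them, because controls must share the new background.
7. Include propidium iodide in assays, since ruptured cells also lose chloride.

For cytokine experiments, expand floxed Wnk1 CreERT2 macrophages, treat with 4-hydroxytamoxifen for 48 hours, and use them straight away. This preserves the inflammasome without requiring nulls to form colonies.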